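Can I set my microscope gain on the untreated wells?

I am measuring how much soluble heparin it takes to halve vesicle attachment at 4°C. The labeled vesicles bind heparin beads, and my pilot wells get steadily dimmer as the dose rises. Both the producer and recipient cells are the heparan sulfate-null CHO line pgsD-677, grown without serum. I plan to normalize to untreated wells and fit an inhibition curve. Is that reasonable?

Set the gain on your untreated wells, with the brightest pixels comfortably below saturation, and hold it there for the whole series. Your plan is sound.

Extra headroom matters when an experiment removes heparan sulfate from cells or vesicles. It can act as a barrier even when heparin blocks attachment, and stripping it in a fibroblast system can double the signal or more. That effect varies between labs and needs checking for each pairing. Your producers and recipients make no heparan sulfate, however, so neither surface has that barrier to lose.

Keep particle counts and incubation times equal, include wells without vesicles for background, and use the same threshold throughout each experiment. Divide background-corrected fluorescence by the number of nuclei, express it relative to untreated wells, and fit your curve against log heparin concentration. Repeat with independent preparations, checking that the dimmest wells remain measurable.

Read off the concentration that leaves half of the untreated binding. Report it as inhibition of attachment by heparin, since the curve does not identify the cellular binding partner.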